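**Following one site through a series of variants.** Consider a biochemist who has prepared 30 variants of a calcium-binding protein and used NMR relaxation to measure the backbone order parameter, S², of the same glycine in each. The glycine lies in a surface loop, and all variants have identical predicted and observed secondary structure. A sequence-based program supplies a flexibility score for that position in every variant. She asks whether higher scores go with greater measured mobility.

When residues along a folded chain are compared, a program can earn a correlation simply by telling loops from helices and strands. It must then outperform a ranking of predicted coil over strand over helix. This biochemist, however, compares one site whose structural class never changes, so loop recognition contributes nothing to the ordering. The ordinary analysis is appropriate. She calculates Spearman's correlation between the score and 1−S² across variants and bootstraps the variants for a confidence interval. A clearly positive value supports the program's ranking at that site.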